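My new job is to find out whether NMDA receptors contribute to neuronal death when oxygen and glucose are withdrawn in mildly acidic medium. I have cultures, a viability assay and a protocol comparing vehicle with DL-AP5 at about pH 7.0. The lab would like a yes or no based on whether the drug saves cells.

A negative result would be ambiguous. Like glutamate, the racemate's L-isomer potentiates the acid-sensing channel ASIC1a at this pH, which might cancel protection, although that remains unproven. I will use 50 µM pure D-AP5 and match pH within 0.02 units afterward. Even blockers without that direct action can raise extracellular glutamate during deprivation and worsen ASIC-dependent death. I therefore need to measure glutamate and run vehicle and D-AP5, each with and without ASIC1a inhibition (100 ng/mL psalmotoxin-1). Protection seen only under that inhibition would suggest a masked NMDA receptor contribution.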